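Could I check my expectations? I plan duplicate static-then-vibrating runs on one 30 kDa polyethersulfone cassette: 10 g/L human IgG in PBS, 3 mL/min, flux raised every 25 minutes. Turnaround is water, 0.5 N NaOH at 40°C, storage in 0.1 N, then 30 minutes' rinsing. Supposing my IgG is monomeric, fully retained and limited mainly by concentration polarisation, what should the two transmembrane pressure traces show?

With fully retained IgG, each flux step builds a concentrated layer at the membrane until back-transport balances delivery. The wall concentration rises roughly exponentially with flux divided by the mass-transfer coefficient, and its osmotic pressure adds to the pressure needed to drive buffer through. At a fixed 3 mL/min feed, higher flux also concentrates the bulk along the channel. Vibration improves back-transport, lowering the wall concentration at a given flux.

Reusing the cassette could confound the comparison if leftover protein lowered its permeability or caustic raised it. However, polyethersulfone tolerates this cleaning well, warm 0.5 N NaOH removes IgG deposits effectively, and polarisation itself is reversible. Any drift is likely to be roughly 10 to 20% or less, which would slightly alter the initial slope but could hardly mimic a large shift in the flux at which pressure takes off. Residual foulant from the static run would also work against vibration. Matching water permeability and neutral outlet pH before each run, followed by PBS equilibration, is sufficient reassurance.

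Both traces should therefore begin as similar low staircases, settling to a plateau after each step. The static trace should steepen first, then climb continuously within a 25-minute step once its sustainable flux is exceeded. The vibrating trace should stay lower and keep reaching plateaus at appreciably higher fluxes, turning upward later if the range extends far enough. The duplicates should agree closely, although the exact thresholds depend on the membrane area, channel and vibration settings.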